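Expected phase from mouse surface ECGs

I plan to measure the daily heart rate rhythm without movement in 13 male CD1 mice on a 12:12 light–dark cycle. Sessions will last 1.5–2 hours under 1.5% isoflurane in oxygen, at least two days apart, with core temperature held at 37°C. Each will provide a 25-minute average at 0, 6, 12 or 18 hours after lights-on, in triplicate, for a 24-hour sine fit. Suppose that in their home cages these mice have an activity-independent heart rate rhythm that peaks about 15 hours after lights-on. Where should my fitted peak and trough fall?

Apart from movement, your recordings differ from the home cage mainly in the anaesthetic and the clamped temperature. A constant offset or proportional damping leaves phase untouched, so what matters is whether either difference depends on time of day.

Repeated isoflurane could nudge the clock itself. However, your exposures are short, and the mice have at least two days of light–dark entrainment between them, so shifts are unlikely to accumulate into hours. Just use dim red light for dark-phase sessions.

Anaesthetic sensitivity can also vary across the day, so the effect of a fixed 1.5% needn't cancel perfectly. Still, an added rhythm a quarter as large as yours, peaking six hours away, would move the fit by only about an hour. Moving it three hours would take one roughly comparable to the heart rate rhythm itself, which is unlikely from modest changes in depth. Likewise, holding 37°C removes the contribution of the temperature rhythm, but that also peaks at night, so you should mainly lose amplitude.

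I would expect your fitted peak about 15 hours after lights-on, three hours into darkness, and the trough about 3 hours after lights-on, each give or take roughly an hour or two. Four equally spaced times let the sine fit locate a peak between samples: your 12- and 18-hour averages should be similarly high, and your 0- and 6-hour averages similarly low. Enter the midpoint of each recording as its time.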